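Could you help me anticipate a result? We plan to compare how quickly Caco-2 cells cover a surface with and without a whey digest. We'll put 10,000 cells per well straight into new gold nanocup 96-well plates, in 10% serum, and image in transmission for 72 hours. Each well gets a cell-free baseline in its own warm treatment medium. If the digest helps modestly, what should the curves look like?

Most people would worry that the digest shifts the refractive index, but your matched baselines allow for that.

I'd look instead at how you are measuring whole cells with a detector that reaches only a short way from its surface. Any such detector reports the material pressed against it. Objects that are few, or that touch it over a small area, barely register, however plainly they are present.

Your cells start thinly scattered, with only serum proteins to help them grip the gold. Both groups may therefore give low, patchy curves that understate how many cells are there. A modest benefit could vanish in the scatter, and you'd dismiss a useful digest.

Bare gold with serum can fall short for Caco-2. A thin film of positively charged polyethyleneimine (PEI) can give better attachment and more signal than bare gold, poly-L-lysine or collagen IV. Labs report mixed results, so compare coatings in a pilot. Give each well, including blanks, 50 µL of sterile 100 µg/mL PEI for two hours at 37°C. Wash twice with sterile water, since free PEI is toxic, and only then take your baselines. Seed 20,000 cells in 100 µL, as 10,000 tends to give a sparse signal. Nobody has established whether PEI binds charged supplements or masks their effects, so run both treatments in a few uncoated wells too.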